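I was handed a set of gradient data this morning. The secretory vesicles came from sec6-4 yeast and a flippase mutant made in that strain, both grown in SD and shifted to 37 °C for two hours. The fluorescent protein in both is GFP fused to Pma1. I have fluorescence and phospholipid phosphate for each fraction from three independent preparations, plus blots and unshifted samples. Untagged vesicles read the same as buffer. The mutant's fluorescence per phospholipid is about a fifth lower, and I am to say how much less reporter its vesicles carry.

Can I take that fifth at face value? SD medium and a flippase mutant make me think of the trouble with Lact-C2. When that soluble probe is used to report exposed phosphatidylserine (PS), vesicles with no PS still give a signal, which can be large in synthetic medium. A direct ratio then understates PS loss, and one has to subtract the reading from cho1Δ vesicles grown in the same medium.

Here, though, the GFP is part of Pma1, an integral membrane cargo. There is no probe binding to the vesicle surface, and I am not inferring a lipid from the fluorescence. The tagged protein is itself what I was asked to measure. Untagged vesicles add nothing above buffer, either. A cho1Δ strain would just be another mutant with its own cargo content, and subtracting it would remove real signal. The ordinary ratio is right.

My plan is as follows.

1. I will confirm that each gradient has a clean phospholipid peak that coincides with Pma1 and is missing from the unshifted sample.

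2. I will check the blots to see that the fusion is intact in both strains, and make sure the readings fall within the fluorimeter's linear range.

3. After the routine buffer blank, I will divide fluorescence by phospholipid phosphate in the peak and neighbouring fractions, choosing fractions by the same rule for both strains.

4. I will divide mutant by parent within each preparation, then report the mean and uncertainty across the three. Fractions from one gradient do not count as independent replicates.

If the checks pass and the difference is consistent, I will write that the mutant's low-density vesicles carry about 20% less Pma1-GFP per phospholipid. No additional strain is needed, so I can start on the spreadsheet today.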